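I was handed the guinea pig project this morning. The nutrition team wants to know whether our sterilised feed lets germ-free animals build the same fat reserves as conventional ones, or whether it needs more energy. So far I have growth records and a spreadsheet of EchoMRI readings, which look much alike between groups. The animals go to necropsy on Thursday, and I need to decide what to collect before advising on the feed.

I should judge reserves by blindly dissected fat depots. Germ-free caeca are huge, and the scanner may count varying amounts of their contents as fat, making thin animals look well supplied.

I'll remove the caeca and give coded carcasses to a colleague, who will weigh interscapular, inguinal and visceral fat using consistent landmarks.

Could I salvage the scans? Deducting caecal weight wouldn't alter the fat signal, and rescanning afterwards can raise conventional readings.

I'm extrapolating from limited mouse evidence, so I'll plot scans against depot totals and look for a germ-free excess.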